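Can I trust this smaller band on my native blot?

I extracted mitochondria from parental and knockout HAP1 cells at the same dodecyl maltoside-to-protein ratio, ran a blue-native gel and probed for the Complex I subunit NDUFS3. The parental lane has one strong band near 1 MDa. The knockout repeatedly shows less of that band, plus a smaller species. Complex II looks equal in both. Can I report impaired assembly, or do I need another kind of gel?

You can keep your gel and report impaired assembly or stability of Complex I.

The time to change systems is when you are measuring ATP synthase assembly. There, Coomassie G-250 can detach F1 from Fo and create a band that passes for an intermediate, so high-resolution clear-native PAGE should be the primary method. Your antibody, however, recognises NDUFS3. Any F1 released in your lanes is invisible to it. Blue-native PAGE is well suited to Complex I immunoblots and may resolve this complex better than the clear-native alternative.

Take an unsaturated exposure, subtract the background and divide the mature Complex I signal by the Complex II signal for each sample. Compare that ratio between lines across independent preparations. You can also divide the mature band by all the NDUFS3 signal in its lane to describe how the subunit is distributed. Present both values as semi-quantitative. Call the smaller species an NDUFS3-containing subcomplex, because a steady-state blot does not tell you whether it accumulated during assembly or during turnover in the cell.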